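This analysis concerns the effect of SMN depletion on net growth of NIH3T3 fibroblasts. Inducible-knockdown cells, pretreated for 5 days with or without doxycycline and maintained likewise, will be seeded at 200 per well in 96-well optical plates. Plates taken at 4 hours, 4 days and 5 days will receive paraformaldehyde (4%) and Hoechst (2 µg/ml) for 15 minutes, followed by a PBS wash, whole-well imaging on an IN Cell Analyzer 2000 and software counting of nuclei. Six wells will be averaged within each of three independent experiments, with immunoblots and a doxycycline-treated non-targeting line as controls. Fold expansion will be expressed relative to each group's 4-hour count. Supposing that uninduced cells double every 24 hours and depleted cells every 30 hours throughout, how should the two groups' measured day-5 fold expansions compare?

The seeding density of 200 cells per well matters because NIH3T3 cells are contact inhibited, and a faster group that filled its wells would plateau and narrow the difference. Here, the 116 hours between the baseline and day 5 allow about 4.8 doublings for uninduced cells, giving roughly 5,700 cells per well. A well of about 0.32 cm² holds a few tens of thousands at confluence, so the cultures will remain well below that limit, with nuclei that can be counted separately. Normalising to each group's own 4-hour count also accounts for differences in seeding and initial attachment.

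The measured expansions should therefore follow the doubling times. Uninduced cells should expand about 28.5-fold, and depleted cells, completing about 3.9 doublings, about 14.6-fold. The corresponding day-4 values should be about 14-fold and 8-fold. With knockdown confirmed by immunoblot and normal growth in the doxycycline-treated non-targeting line, a day-5 expansion about half that of uninduced cells will be read as reduced net growth caused by SMN depletion.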